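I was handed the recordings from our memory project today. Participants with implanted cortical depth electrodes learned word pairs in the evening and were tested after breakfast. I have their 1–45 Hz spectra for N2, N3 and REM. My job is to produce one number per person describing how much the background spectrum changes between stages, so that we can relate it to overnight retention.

Ordinarily I would subtract fitted slopes, but intracranial spectra bend, and a line steepens when the bend merely moves down. I'll fit peaks plus log10 P = b − log10(k + f^χ). Subtracting χ values would probably give me mostly noise, because χ should be nearly level across these stages, whichever looks steepest broadband or at 30–45 Hz. What should move is the knee frequency, k^(1/χ), which drops in N3. My number will therefore be the N2 knee minus the N3 knee. The evidence is exploratory, so I'll plot both parameters by stage before opening the memory scores.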